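Biochemists gauge how much a modification stabilises a protein by following its helices as it unfolds. Their fit assumes all-or-nothing unfolding, and can mistake the bracing of one loose helix for a large overall gain, probably because distinct transitions overlap.

Movement scientists divide the scatter in reaching between planning and execution, commonly treating both as constant. Planning noise probably grows during rapid learning, and execution then takes too much blame. Each method converts an untested assumption into a plausible measurement.

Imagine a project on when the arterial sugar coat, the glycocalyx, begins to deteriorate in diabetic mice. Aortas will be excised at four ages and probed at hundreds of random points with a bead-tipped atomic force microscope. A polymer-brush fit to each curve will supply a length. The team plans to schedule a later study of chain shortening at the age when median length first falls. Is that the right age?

This fit, too, is told what is present, and will distort its outputs to comply. Just as one transition or one noise level stands in for several, one surface stands in for two: excised arteries have covered and bare patches. Bare ones yield artificially short lengths and high stiffness. Coverage can decline before length does, so the team could schedule its study before anything has shortened.

The curves need sorting before the age is chosen. Fit a two-component Gaussian mixture to log length and log stiffness near maximum load, and verify that the groups occupy patches. Treat the long, soft group as covered, and plot its fraction against age. Plot length separately, from covered sites only, and schedule the study for when that falls.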